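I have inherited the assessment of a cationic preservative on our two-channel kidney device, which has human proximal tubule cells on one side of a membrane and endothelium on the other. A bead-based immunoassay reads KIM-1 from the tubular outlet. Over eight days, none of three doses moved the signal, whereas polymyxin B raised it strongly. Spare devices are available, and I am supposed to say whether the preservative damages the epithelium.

What stands out is that nobody has looked at the cells. Beads still detect only the KIM-1 that cells make and shed, and release can stay level at ten times a concentration that causes death. The polymyxin response cannot vouch for my preservative. The evidence for these misses is slim and their mechanism unsettled, so I need to find out directly.

My priority is counting dead cells at all doses and in both controls. I will perfuse the tubular channel with 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342 at 5 μL/min for 20 minutes, checking that this fills our channel, then incubate for 10 minutes at 37 °C. I will score at least three random epithelial regions per device. Percent viability is 100 × (nuclei − dead cells) / nuclei. Each device is one replicate, and their scatter will set my group sizes. A two-day plate assay is no shortcut, since it changes both duration and format and can make a damaging dose look benign.

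Next I need to know what arrived, because greasy cations stick to plastic and collect in cells. I will request LC–MS/MS for parent and metabolites in inlet medium, effluent and lysates, and run a cell-free device to estimate losses. Missing parent at the outlet would be ambiguous, but metabolites would demonstrate uptake.

For sublethal effects, I will sequence RNA from parallel devices and follow altered pathways with suitable adhesion, cell cycle or sterol assays. Monolayer confirmation would be indirect, and I will distrust any proposed cause of death that fails to track toxicity across related preservatives.

If death increases, I will report injury that KIM-1 missed. If the direct measures are negative and exposure is confirmed, ideally in several donors, I can report no detectable injury. Neither outcome settles what happens in people. Today I can say only that release did not increase at the nominal doses.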